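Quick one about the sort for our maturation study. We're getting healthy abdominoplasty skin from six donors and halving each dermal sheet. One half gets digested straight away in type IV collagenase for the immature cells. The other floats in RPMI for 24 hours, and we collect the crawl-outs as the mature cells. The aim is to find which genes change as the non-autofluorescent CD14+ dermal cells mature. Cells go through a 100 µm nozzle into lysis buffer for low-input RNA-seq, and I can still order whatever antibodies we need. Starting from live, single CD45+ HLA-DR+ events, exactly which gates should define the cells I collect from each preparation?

To call a difference maturation, we need the same kind of cell in both tubes, so think about what each preparation does besides releasing cells. Digestion frees cells whether or not they can move. Floating the dermis allows maturation, but it also selects the cells able to crawl out.

That matters because non-autofluorescent CD14+ dermal cells are a mixture. Removing autofluorescent cells excludes most resident macrophages, but leaves both CD1c-negative, macrophage-like cells and CD1c+ CD11c+ cells that are more like dendritic cells. The second group is likely to migrate more readily, though labs have reported conflicting results on this. With CD14 alone, you could compare a macrophage-rich digest with dendritic-rich crawl-outs and mistake the change in proportions for gene regulation. Pairing by donor would not help, since the same bias would recur each time.

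Collagenase carries other proteases that can clip surface markers, but type IV is relatively gentle, and CD14, CD1c and CD11c generally remain usable. Digestion and culture also induce some stress genes, which no gate can remove. The 100 µm nozzle and direct lysis add little disturbance, so those can stay as they are.

Culture can shift marker brightness, including lowering CD14, so the gates should take all clearly positive cells and not just the brightest. Requiring CD14 keeps out most conventional dendritic cells and Langerhans cells, while requiring CD11c alongside it makes lymphocyte contamination unlikely. It is tempting to add CD83 or CCR7, but that would select cells using the very changes you want to measure.

From both preparations, gate live, single CD45+ HLA-DR+ events as autofluorescence-negative in an empty FITC channel, then CD14+, then CD1c+ CD11c+, and collect those cells. Order CD1c and CD11c antibodies, and set boundaries with fluorescence-minus-one controls for each preparation. I am fairly confident this reduces the risk of mistaking subset differences for maturation, although matching markers cannot prove identical origin.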